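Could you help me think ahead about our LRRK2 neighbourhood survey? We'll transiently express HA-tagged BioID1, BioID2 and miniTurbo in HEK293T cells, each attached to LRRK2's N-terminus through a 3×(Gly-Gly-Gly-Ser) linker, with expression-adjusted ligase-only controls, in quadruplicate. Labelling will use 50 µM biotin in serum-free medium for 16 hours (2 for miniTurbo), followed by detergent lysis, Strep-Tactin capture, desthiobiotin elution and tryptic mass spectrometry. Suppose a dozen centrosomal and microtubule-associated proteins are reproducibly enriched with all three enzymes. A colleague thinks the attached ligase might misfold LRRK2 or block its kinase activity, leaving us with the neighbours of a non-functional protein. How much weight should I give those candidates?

The colleague's concern requires the fusion to disturb LRRK2 enough to change its surroundings. LRRK2 is a large, multidomain protein whose GTPase and kinase domains lie in its C-terminal half, and it generally tolerates N-terminal tags, including GFP, which is similar in size to these ligases. The flexible linker further reduces the chance of obstruction. Agreement among three enzymes argues against a defect peculiar to one, although it cannot exclude an effect of their shared attachment site. Even so, most of the fusion would have to be compromised for the list to describe a non-functional protein, which is unlikely. Loss of kinase activity alone would also leave many scaffolding contacts intact.

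A related possibility is that overexpressed LRRK2 collects in aggregates near the centrosome, or coats microtubules, in a way the free ligase does not. Substantial aggregation should bring prominent chaperone, ubiquitin and p62 enrichment, along with visible inclusions. Extensive microtubule filaments are mainly associated with certain pathogenic mutants or type I kinase inhibitors, whereas wild-type LRRK2 is mostly diffuse. Overexpression may therefore amplify some associations, but it is unlikely to create the whole set. Recovery with two-hour miniTurbo labelling also argues against an artefact of prolonged serum withdrawal, and the candidates fit LRRK2's established links to microtubules, centrosomes and cilia.

The dozen proteins deserve substantial weight as members of LRRK2's neighbourhood in these cells, and they should be first in line for follow-up. They indicate proximity, without establishing direct binding or phosphorylation by LRRK2. A blot for Rab10 phosphorylated at Thr73, with and without MLi-2, and HA staining of each fusion would answer the colleague cheaply, and will most likely show active, largely cytoplasmic protein. The strongest candidates can then be confirmed at endogenous LRRK2 levels.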